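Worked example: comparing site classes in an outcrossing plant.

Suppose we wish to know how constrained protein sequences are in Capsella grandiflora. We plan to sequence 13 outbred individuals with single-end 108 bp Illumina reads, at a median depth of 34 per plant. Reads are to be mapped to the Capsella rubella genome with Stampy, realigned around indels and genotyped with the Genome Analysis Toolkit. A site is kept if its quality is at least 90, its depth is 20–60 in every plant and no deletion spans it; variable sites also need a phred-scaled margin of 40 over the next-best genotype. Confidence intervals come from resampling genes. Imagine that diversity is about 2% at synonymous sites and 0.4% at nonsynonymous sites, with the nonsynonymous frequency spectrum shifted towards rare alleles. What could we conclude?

Synonymous and nonsynonymous sites are interleaved in the same genes, so they share a population history and have broadly similar mutation rates. If amino acid changes had no effect on fitness, diversity per site would be about the same in both classes. Instead, the ratio is 0.4/2, or 0.2.

Could the way we called genotypes create that gap? Reads that differ greatly from the C. rubella reference map less readily, and strict filters can discard real variants. However, Stampy tolerates divergence of a few per cent, and a 108 bp read covers both kinds of site at once. At a depth of 20 or more, heterozygotes are also rarely missed. Any preferential loss of variable sites would tend to cost the more diverse synonymous class at least as much, so it would not manufacture a fivefold difference. Requiring adequate depth in all 13 plants reduces the number of sites, but leaves both classes drawn from the same retained sequence.

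The frequency spectra add a second line of evidence. Strongly harmful mutations are removed so quickly that they seldom appear among 26 chromosomes, whereas mildly harmful ones persist for a while at low frequency. Population growth can also produce rare alleles, but it would do so at synonymous sites too. The shift relative to those sites therefore points to selection, and resampling genes gives intervals that allow for linkage within each gene.

We would conclude that protein sequences in C. grandiflora are under strong purifying selection. Taking synonymous sites as approximately neutral, selection removes about 80% of the diversity expected at nonsynonymous sites, and some of the amino acid variants that remain are weakly deleterious.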